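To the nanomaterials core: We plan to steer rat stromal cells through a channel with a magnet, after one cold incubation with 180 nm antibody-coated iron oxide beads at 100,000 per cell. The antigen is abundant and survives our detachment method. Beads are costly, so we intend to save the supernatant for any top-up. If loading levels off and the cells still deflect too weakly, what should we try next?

Loss of antigen during harvesting would be the first suspect, but you've said that yours survives.

Look instead at the assumption that leftover material is as good as the starting material. Binding is a selection: it removes the individuals that bind best and leaves the others. A used preparation can therefore have nearly its original concentration and very little of its original activity.

If your beads are unevenly coated, the cells may strip out the useful ones before filling up. A top-up with saved supernatant would then achieve little, and you might wrongly decide that the cells can carry no more and rebuild the magnet.

Human blood cells can stall at around half of their nanobead capacity with some 95% of the beads left over, probably for this reason. That isn't established for your cells, but fresh beads are the thing to try. After 30 minutes at 4°C, pellet at 300 × g for 10 minutes, remove the supernatant and repeat the original dose from stock. Measure iron per washed cell over as many as five rounds, alongside antigen-negative cells. You can also offer used and unused beads to new cells at equal concentration, where depletion should show as poorer binding by the used ones. If fresh rounds raise the load, continue until it stops rising, and steer those cells.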